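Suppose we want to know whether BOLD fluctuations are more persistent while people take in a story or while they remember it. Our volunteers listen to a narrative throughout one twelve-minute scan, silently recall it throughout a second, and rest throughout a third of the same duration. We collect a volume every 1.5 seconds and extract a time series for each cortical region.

The usual approach is to calculate one Hurst exponent per run, and its weakness is that it blends whatever mental states the run contains. When encoding and retrieval alternate every few seconds, you have to cut out the phases and join them. That tends to lift the exponent above the intact run's, so you then need a resting reference that has been segmented too.

Now look at our design. Each activity fills its own scan, giving us 480 consecutive points. We have nothing to join, and the whole-run exponent already belongs to the condition we care about.

So go ahead with ordinary detrended fluctuation analysis. Take a region's series, remove its mean and form the running sum. Divide that into windows of size s, subtract a quadratic fit from each, and calculate the root-mean-square remainder, F(s). The slope of log F against log s is H. Choose a range that is straight for all three scans, and compare listening, recall and intact rest in each region.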